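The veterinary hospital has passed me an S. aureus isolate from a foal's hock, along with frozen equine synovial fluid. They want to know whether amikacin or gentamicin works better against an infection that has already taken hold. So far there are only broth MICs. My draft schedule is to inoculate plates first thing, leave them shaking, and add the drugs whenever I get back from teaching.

That schedule would let my timetable decide what I am treating. The cells gather into steadily larger aggregates, and an infected joint may contain anything from microscopic ones to clumps I could see unaided. The better drug for one size might not be better for the other, so I want both.

In bovine fluid at 37°C and 200 rpm, 10^5 CFU/ml gives 5–30 µm aggregates after roughly six hours and visible clumps after roughly nine. Not every lab sees that, and my fluid is equine, so I should test it. I will inspect spare wells hourly in the actual plates and measure SYTO 9-stained aggregates on the confocal.

One plate gets drug when most cells sit in 5–30 µm aggregates with no clumps showing. If I miss that window, I will set it up again and dose sooner. The second plate waits for visible clumps. Each receives an equal volume of double-strength drug in synovial fluid.

I will disperse and count parallel wells at dosing and 24 hours later. I can only name an overall winner if it leads at both sizes.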